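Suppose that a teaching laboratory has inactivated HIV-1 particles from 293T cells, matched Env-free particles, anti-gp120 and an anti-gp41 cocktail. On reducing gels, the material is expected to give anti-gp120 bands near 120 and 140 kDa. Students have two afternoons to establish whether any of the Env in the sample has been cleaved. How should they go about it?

The familiar worry, that a cellular protein might pass for gp41, is covered by the Env-free particles.

A subtler issue is that one reagent faces both intact and processed forms of its target, and may report only one. A DNA motif search can likewise miss tightly paired protein-binding sites, because one half uses different bases from a lone site. With Env, a cocktail can, for unknown reasons, stain free gp41 strongly while missing gp160 near 140 kDa, making cleavage look complete.

That error matters only if the conclusion depends on how much precursor remains. These students are asked whether any cleavage has occurred. Free gp41 establishes that, however much gp160 goes unseen beside it.

They should therefore use the ordinary cocktail blot. Run equal particle loads of sample and control under reducing conditions, and look for a band near 41 kDa in the sample alone. If it appears, report that some Env is cleaved. This answer requires no further antibody or digestion.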